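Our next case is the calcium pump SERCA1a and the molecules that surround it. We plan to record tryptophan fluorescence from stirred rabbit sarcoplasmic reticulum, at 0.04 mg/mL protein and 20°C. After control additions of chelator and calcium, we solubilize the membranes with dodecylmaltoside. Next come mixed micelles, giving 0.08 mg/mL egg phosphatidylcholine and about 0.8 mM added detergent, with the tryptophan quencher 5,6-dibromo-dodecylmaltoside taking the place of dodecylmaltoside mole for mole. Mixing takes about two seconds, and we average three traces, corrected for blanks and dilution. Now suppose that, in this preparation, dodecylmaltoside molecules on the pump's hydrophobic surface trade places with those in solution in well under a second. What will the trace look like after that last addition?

Your signal comes largely from tryptophans in or near the pump's membrane region, and bromine quenches them only at very short range. What matters is therefore how quickly brominated chains reach that surface. The membranes are already solubilized, so there is no bilayer to dissolve or cross.

The added detergent arrives in mixed micelles, and you might wonder whether it stays trapped there with the phosphatidylcholine. That would require residence times of several seconds or more. A detergent of this kind has an appreciable monomer concentration, roughly a few tenths of a millimolar, and moves between micelles through the water far faster than that. It need not wait for the lipid or for micelles to fuse. It will be diluted by the ordinary dodecylmaltoside already present, which reduces the depth of quenching without slowing it. The final step onto the protein is, by your assumption, also faster than mixing.

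The egg phosphatidylcholine is the part left behind, since it is almost insoluble as a monomer and may reach the pump more slowly. On arrival it could displace some brominated detergent and restore some fluorescence. However, you add only about 0.1 mM lipid against 0.8 mM brominated detergent, on top of the solubilizing detergent, and native lipid is already present. It would have to take over much of the surface to undo the quenching, so a small upward relaxation is the most I would expect.

You should see an abrupt fall in fluorescence, essentially complete within the two seconds of mixing, to a lower and nearly steady level, possibly with that slight upward creep. There should be no substantial slow quenching phase. The fall is partial and survives dilution correction, and its apparent speed reflects your mixing, so it gives only an upper limit on the detergent exchange time.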